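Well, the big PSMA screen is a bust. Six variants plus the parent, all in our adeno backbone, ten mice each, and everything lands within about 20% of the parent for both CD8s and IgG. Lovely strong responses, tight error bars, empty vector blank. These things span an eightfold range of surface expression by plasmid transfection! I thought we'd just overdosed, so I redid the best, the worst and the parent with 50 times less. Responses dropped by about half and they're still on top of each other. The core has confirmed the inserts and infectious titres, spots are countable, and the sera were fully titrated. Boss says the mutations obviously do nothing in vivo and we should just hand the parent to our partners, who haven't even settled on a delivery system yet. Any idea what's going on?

I suspect adeno is masking the differences. You ranked expression by plasmid, and the mutations could still matter on another platform.

1. Adeno may make ample antigen per cell even from your worst variant. Dilution mainly reduces the number of transduced cells, so your repeat doesn't exclude this. It's unproven, so compare best, worst and parent by DNA electroporation (about 5 and 25 micrograms) or mRNA-LNP (0.1 and 1 microgram), aiming for parent responses clearly below adeno's.

2. The eightfold spread may be specific to transfection. Check this first by staining cells infected at matched, low multiplicity. Include human dendritic cells, which may reveal differences that mice miss.

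3. Surface expression may not limit immunity, particularly for CD8s. If the second platform and human cells also exclude a worthwhile gain, choose the parent.

Tell your partners the parent is fine for adeno in mice, but send the best expresser too, after checking its folding, so they can compare them in whichever system they choose.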